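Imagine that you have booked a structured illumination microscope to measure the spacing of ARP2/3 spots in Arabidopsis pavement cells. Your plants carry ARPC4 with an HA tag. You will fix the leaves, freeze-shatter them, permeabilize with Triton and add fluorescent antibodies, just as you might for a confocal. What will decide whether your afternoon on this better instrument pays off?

Every real spot comes from a complex that stayed put through staining, and better optics cannot recover the others. ARP2/3 withstands 1% Triton in microsomes, yet experience at the bench says to expect it to wash out of these cells unless you pre-fix with the crosslinker MBS. So give your shoots 20 minutes in 400 micromolar MBS first. Then fix for an hour in 2% formaldehyde and 0.5% glutaraldehyde with 200 micromolar MBS. Wash, shatter, permeabilize in 0.1% Triton, stain, and take those slides to the microscope.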